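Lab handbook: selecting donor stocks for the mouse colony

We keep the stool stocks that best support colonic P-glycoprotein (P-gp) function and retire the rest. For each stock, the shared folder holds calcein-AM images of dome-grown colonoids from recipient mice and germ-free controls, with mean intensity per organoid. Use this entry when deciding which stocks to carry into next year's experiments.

1. Retire nothing on intensity alone. Colonization can boost dye-activating carboxylesterases far more than P-gp, so a good stock may yield bright colonoids. These cultures also pump into a sealed lumen. Their brightness cannot tell you whether P-gp went up or down.
2. Measure esterase and P-gp expression in the cultures, plus initial lysate hydrolysis per unit protein. The esterase explanation is unproven, and tissue differences may fade with passage. Do not divide intensity by these rates, because brightness is not simply proportional to hydrolysis.
3. Seed inserts separately for each mouse, then confirm polarity and barrier integrity. This makes exported substrate accessible and guards against leaks.
4. Measure digoxin transport in each direction, with and without tariquidar. Digoxin needs no enzymatic activation.
5. Calculate permeability as linear transport rate/(area × starting concentration). Divide the basolateral-to-apical value by the reverse value. Tariquidar should move this ratio toward one if P-gp is responsible.
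6. Keep the stocks giving the greatest inhibitor-sensitive efflux. Investigate any disagreement with apical P-gp staining first, since discarding a stock is irreversible.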